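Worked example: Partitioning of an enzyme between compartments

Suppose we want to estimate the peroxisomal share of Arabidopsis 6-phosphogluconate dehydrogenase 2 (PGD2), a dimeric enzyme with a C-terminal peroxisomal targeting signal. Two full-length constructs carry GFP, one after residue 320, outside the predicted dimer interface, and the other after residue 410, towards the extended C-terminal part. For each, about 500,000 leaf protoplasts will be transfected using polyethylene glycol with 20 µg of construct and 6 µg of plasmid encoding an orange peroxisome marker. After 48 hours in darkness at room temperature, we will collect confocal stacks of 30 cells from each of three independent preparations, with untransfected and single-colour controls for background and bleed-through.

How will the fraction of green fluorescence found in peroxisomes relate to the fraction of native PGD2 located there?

I start from what makes GFP a faithful tracer. It works best on proteins with a free terminus or a linker between independently folding domains, whose targeting signal is equally accessible whatever the rest of the protein does. Inserting it internally leaves PGD2's terminal signal intact, but does this enzyme have those other properties?

In this family, a large helical domain forms much of the dimer interface, and the C-terminal tail threads through the partner subunit. Residues 320 and 410 should both lie within that helical domain. A 27 kDa insertion at 410 could readily prevent the tail from threading. Position 320 looks safer, but being outside the predicted interface doesn't protect the helix packing that builds it.

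Would poor assembly change the location enough to matter? I think so, because the targeting signal sits at the end of that same tail. In a native dimer it is probably less accessible to the receptor PEX5, and although peroxisomes can import oligomers, monomers are often better cargo. Rapid dimerization could therefore keep much native PGD2 in the cytosol, while an assembly-defective fusion remains importable throughout the 48 hours. That could turn a mostly cytosolic pattern into a mostly peroxisomal one, and the imaging controls would not reveal it.

I also wonder about overexpression saturating import. That would push the fraction down, as would outright aggregation, but I have no reason to expect these errors to cancel.

So I would not equate the green fraction with the native fraction. My best prediction is an overestimate, especially for the 410 fusion, and the two constructs may disagree sharply. Even agreement could reflect a shared defect. I would test both for dimerization and activity, and estimate the native share by fractionating untransfected cells, measuring PGD2-specific peptides and correcting for peroxisome breakage with a matrix marker.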